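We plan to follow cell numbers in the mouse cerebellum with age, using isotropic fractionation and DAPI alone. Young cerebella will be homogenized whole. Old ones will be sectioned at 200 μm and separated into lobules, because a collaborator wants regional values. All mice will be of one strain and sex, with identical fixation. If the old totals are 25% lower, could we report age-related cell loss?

People often worry that antibody labelling fades with age, but you are counting with a DNA stain, so that doesn't arise.

What concerns me is that only one group gets reduced to small fragments before measurement. Every extra cut and transfer is a chance to leave something behind, and when those chances fall on one group, their total is indistinguishable from a group difference.

Your old cerebella take that longer route, so any loss would exaggerate a decline or create one. In mouse cortex, sectioned and microdissected tissue gives sums about 25-30% below intact tissue, even when no piece appears to be missing. Accumulated handling losses are the probable explanation. For cerebellum this is only a suspicion, but your supposed effect is just that size, so you couldn't attribute it to age.

Split every cerebellum at the midline. Homogenize one half unsectioned at both ages, and test for ageing with those totals. Section the other half for your collaborator, including the same white matter and deep nuclei on each side. Dividing the intact count by the lobule sum gives each animal's correction, which you apply to its lobules before averaging. Don't substitute the cortical value of about 1.4. Report raw counts and factors too, and tell your collaborator that scaling assumes symmetric halves and cannot repair greater loss from particular lobules.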